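Read a yeast fractionation blot hastily, and you might say that a protein joins granules only under severe heat. After mild heat it is missing from the centrifuged pellet, although the standard markers are there. Yet microscopy shows it in clusters. Its association probably collapses when the cells are broken open.

Now take a protein complex treated with a cross-linker. It can run as halves on a native gel while remaining whole in solution. Possibly the reagent loosens a contact and electrophoresis finishes the job. In each case, handling seems to break something delicate, and we blame the specimen.

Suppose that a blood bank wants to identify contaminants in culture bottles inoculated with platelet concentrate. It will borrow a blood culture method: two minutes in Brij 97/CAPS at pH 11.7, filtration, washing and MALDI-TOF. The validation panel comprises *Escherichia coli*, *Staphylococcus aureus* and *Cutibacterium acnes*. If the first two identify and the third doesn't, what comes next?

Notice that we are asking several different things to survive one harsh step. The tough ones can pass while the others vanish. Our two successes are like those yeast markers, and the buffer and filter resemble the cross-linker and gel. We could wrongly blame poor growth and extract harder, but here the material may really be gone.

In blood cultures, this treatment can defeat identification of *C. acnes*, for all its thick wall, and frequently of *Neisseria meningitidis*. They reportedly lyse and wash away. Laboratories disagree, and for platelets this is only a suspicion, so check. Treat equal portions of a blood-free suspension with buffer or saline, filter both, and compare spectra and microscopic counts. If only the buffer portion fails, validate a gentler chemistry and meanwhile use anaerobic subculture of untreated broth. Test every target species, whatever its wall type.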